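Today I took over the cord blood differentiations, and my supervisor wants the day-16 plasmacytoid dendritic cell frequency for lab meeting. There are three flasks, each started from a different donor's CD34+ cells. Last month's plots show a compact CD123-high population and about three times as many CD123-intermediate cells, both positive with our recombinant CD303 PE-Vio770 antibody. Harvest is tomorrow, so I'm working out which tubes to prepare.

If those intermediate cells aren't really positive, including them makes my answer (1 + 3)/1, or four times, too large. That is plausible, since such cells can pick up antibody without expressing CD303, with CD64 the likely culprit. Would our controls warn me? The minus-one tube has no antibody to misbehave, our regular block might simply fail, and even engineered antibodies can stick.

So the essential tube gets human IgG and FcX together. My dye is a cyanine tandem, which means I also want IgG with monocyte blocker. For reference I'll run each blocker singly, our regular block, and untreated cells. I'll begin at 2.5 µL of each in a 50 µL volume, try several IgG amounts, allow 15 minutes on the bench, and add the panel directly.

After gating live, lineage-negative, CD11c-negative cells, I'll look for CD303 falling away from the intermediate population while staying on the high one. Those retained high cells give my frequency. The recipe hasn't been widely validated, so stubborn intermediate staining means sorting for CLEC4C mRNA. Last month's intermediate signal gets labeled unverified.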